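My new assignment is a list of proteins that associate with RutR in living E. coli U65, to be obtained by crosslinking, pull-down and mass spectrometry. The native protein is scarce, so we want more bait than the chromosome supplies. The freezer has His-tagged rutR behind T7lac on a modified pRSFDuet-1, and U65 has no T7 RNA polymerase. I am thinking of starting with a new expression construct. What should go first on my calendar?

A blot goes first. This plasmid makes above-native RutR in U65, in amounts set by IPTG, even without T7 polymerase, so new cloning could gain me nothing. I will grow cultures at 0, 3, 10, 100 and 1000 µM IPTG, harvest at OD600 0.6, and probe for the tag beside an empty vector, normalizing to total protein. Uninduced cells cannot be assumed bait-free, so my background pull-down will use empty vector at the same dose. If one dose supplies enough bait, I keep the plasmid, and otherwise I reclone.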